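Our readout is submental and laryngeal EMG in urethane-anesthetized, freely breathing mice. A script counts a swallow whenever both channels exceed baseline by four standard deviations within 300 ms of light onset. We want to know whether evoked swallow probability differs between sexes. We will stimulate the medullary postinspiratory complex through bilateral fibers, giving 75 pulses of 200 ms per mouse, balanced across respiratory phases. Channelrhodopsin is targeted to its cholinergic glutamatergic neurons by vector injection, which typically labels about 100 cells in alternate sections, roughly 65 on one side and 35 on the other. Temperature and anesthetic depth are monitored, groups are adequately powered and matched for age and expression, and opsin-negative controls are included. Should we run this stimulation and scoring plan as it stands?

The comparison depends on stimulating both sexes equivalently and on the counted events being swallows. On the first point, the uneven labeling is unlikely to matter. Both sides are illuminated, the swallow network is bilaterally coupled, and expression is matched between groups. Balancing pulses across respiratory phases prevents unequal sampling of the cycle, while monitoring temperature and anesthetic depth covers the main sources of drift. Opsin-negative mice will reveal responses to light or heat, along with chance coincidences with spontaneous swallows.

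The scoring needs more thought. If one sex swallows more readily, it will have more trials in which both channels cross threshold. Yet the same result could arise with identical swallow probabilities if that sex more often produces another response involving the same muscles. That is a particular risk at this site, because postinspiratory circuitry drives laryngeal closure outside swallowing too. A 200 ms pulse could evoke laryngeal activity with some submental recruitment, and against a quiet baseline even a small contraction can exceed four standard deviations. The script asks nothing about burst shape, order or duration, so it would call that a swallow. It could equally hide a real difference, if one sex mostly swallowed and the other mostly showed nonswallow activation.

Nothing in the design separates these possibilities. Both responses would depend on channelrhodopsin, so both would be absent from the negative controls. Respiratory phase may influence which occurs, but balancing phases only samples that mixture evenly, and adequate power only estimates it more precisely. The distinction has to come from the events themselves. A swallow should be a brief, stereotyped sequence, with submental activity typically peaking before laryngeal activity, whereas directly driven activation is more likely to track the light pulse.

I would keep the stimulation protocol but change the scoring before running the study. Use the threshold only to find candidate events, then classify them, blind to sex, as swallows or nonswallow activation from their shape and sequence. Validate that classification in a few mice of each sex against water-evoked swallows, with an independent sign such as a pharyngeal pressure wave recorded during both water and light trials. The sexes should then be compared on the events that meet the validated definition.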